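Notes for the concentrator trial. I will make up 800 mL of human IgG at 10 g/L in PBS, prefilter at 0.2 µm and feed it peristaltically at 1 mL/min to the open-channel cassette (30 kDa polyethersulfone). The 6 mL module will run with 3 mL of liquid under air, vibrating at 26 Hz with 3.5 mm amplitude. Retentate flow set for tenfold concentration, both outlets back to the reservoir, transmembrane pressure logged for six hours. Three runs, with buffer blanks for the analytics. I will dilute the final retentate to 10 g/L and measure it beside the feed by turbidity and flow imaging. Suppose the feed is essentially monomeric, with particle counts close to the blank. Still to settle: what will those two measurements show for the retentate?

Your IgG leaves the prefilter clean and passes through the pump, which may shed or generate a few particles. It then spends roughly 30 minutes in the module (3 mL draining at 0.1 mL/min), approaching 100 g/L. Vibration shear is an unlikely source of damage, since it should fall orders of magnitude short of unfolding IgG.

The air matters much more. Your settings give a peak acceleration of roughly 10 g, enough to churn a half-filled chamber. Without surfactant, IgG adsorbs to the air surface and forms a film that repeatedly collapses into particles. Some will stick to the walls or membrane, but none can leave in the permeate, so the rest exit in the retentate. Dilution undoes the concentration but will not dissolve most of them. Converting just 0.01% of the protein would give very roughly tens of thousands of micron-sized particles per mL or more.

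I therefore expect flow imaging counts well above the feed, and probably higher turbidity, although that is less sensitive. Monomer recovery could still look excellent. Save your feed sample before starting, because recycling will contaminate the reservoir. To confirm the cause, compare with a completely filled, vented module or add about 0.02% polysorbate, and include a pump-only run.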